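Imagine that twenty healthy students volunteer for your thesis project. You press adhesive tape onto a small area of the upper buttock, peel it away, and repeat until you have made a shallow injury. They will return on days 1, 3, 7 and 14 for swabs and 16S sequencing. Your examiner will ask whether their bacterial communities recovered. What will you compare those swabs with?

You need two references. Recolonizing communities tend to resemble the old surface on day 1 but the deeper stratum corneum by day 14, so the surface alone can hide recovery.

Now, how deep should you go? This is the decision to remember. Around strip 10, there is still a community to sequence. Around strip 15, bacterial DNA is undetectable, and a reference made of contaminants makes everyone look unrecovered. So sample at ten and wound at fifteen.

Draw three 2 cm² squares on the left buttock. Strip them 0, 5 and 10 times, and swab each once, right away. Draw four on the right, strip each 15 times, and save one for every visit. That way no swab disturbs a later sample. Plot weighted UniFrac distance to each student's own surface and deep references, since people differ more than layers do.

The evidence is limited, and not every lab agrees. Before you begin, run qPCR at all four depths with your tape and pressure, and take the deepest reliably above air blanks as your reference.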